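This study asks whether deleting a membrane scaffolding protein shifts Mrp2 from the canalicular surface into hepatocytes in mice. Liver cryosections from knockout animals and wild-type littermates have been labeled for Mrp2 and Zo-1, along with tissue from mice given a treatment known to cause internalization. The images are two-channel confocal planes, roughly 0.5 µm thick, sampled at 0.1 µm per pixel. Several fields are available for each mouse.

The primary outcome will be Mrp2 signal at the tight junctions divided by neighboring cytoplasmic signal, with the canalicular center excluded. In a thin plane, central brightness may reflect whether microvilli or open lumen were sampled. This probably explains why center ratios and inside/total fractions separate groups less well. Matched junction peaks identify membrane lying in focus.

1. We will first measure canalicular widths and use long trial profiles to find where Mrp2 plateaus, adapting the dimensions below, which come from rat liver.
2. Profiles 8 µm long and 0.3 µm wide will be taken at right angles to straight, unbranched canaliculi.
3. Acceptance will depend solely on Zo-1. Two resolved peaks must lie 0.8–2.5 µm apart and match in height within 15%, since inequality suggests tilt. The valley must fall below 20% of the lower peak, and the tails must be flat. Automated screening may pass only a few percent.
4. Accepted profiles will be ranked with equal weight on symmetry and valley depth, and the top 20–30 per image retained.
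5. Mrp2 will be summed over both sides in M (0.5 µm centered on each Zo-1 peak), N (the adjoining 0.5 µm outward), and F (a 1 µm window farther into the cytoplasm).
6. Each profile will be scored as **M/(N + F)**, which decreases with internalization. Because individual profiles overlap widely, genotypes will be compared as groups, with mice as replicates.

Before drawing conclusions, we will verify that the mean Zo-1 trace has two symmetric peaks, that wild-type mice agree, and that the positive control lowers the score. These checks matter because the species and transporter have changed, and the optical explanation has not been tested directly. Whole-profile variance of Mrp2 will be reported as a cross-check. Any move to thicker optical sections or another tissue will require fresh validation.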